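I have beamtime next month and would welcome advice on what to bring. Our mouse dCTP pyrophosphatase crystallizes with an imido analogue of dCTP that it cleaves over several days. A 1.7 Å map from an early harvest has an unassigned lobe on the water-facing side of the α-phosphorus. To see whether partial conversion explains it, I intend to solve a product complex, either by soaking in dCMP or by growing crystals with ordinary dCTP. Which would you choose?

Bring the soak for comparison, but give priority to old crystals from your analogue condition. Both of your proposed routes can yield a relaxed phosphate that misses the lobe, making a simple mixture resemble a pentacovalent intermediate. Slow cleavage within the lattice can preserve the freshly inverted phosphate, even once metal and leaving group are no longer visible.

Set those trays now and never feed them more analogue. Assay drops to get a first-order rate constant k, then freeze crystals around and beyond 3/k, which corresponds to about 95% conversion. Use those whose omit maps show a sharp monophosphate with no outer phosphates. Build the product from ligand-free refinement in several of them.

Overlay both references on your early structure and look for an oxygen in the lobe. Then fit tetrahedral substrate and aged product with occupancies summing to one, judging the substrate fraction from the leaving group. Weak leaving-group density and a fading nucleophilic water would support the mixture.

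This advice rests on one dUTPase, so your overlay is the real test. Matching poses would make either reference suitable.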